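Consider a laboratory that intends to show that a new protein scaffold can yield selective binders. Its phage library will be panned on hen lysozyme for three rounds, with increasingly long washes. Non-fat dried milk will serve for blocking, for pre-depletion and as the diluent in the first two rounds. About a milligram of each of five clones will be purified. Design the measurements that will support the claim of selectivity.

The first thing to examine is the reagent that is really many proteins under one name. Because the library is depleted against it, its components tend to be left out of later testing. Depletion, however, acts on those components only as they occur in the mixture. A relative of the target might be shielded there, or differ in conformation from its purified form, allowing clones with both specificities to remain.

Listing milk's proteins by fold reveals α-lactalbumin. It is acidic where lysozyme is basic, and the sequences are only about 37% identical, but the architecture is the same. A panel that omitted it could credit the scaffold with discrimination that it had never achieved.

Lysozyme binders obtained with milk depletion and soluble milk can bind α-lactalbumin as strongly as lysozyme. The frequency is unknown, so every clone must be measured. During selection, compare lysozyme-coated and milk-only wells by phage ELISA after each round, since a substantial blank signal may come from cross-reactive clones.

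After purification, test bovine α-lactalbumin before any other control, recording whether it is calcium-depleted. Use the same twofold series as for lysozyme, about 0.08 to 10 µM, with the same orientation and fitting model. Test serum albumin at 10 µM, and pass the unselected scaffold through the whole panel. Binding to albumin suggests stickiness, whereas binding confined to the two relatives, with the scaffold negative, suggests a shared epitope. State each clone's selectivity as Kd(α-lactalbumin)/Kd(lysozyme), marking any Kd above 10 µM as approximate.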